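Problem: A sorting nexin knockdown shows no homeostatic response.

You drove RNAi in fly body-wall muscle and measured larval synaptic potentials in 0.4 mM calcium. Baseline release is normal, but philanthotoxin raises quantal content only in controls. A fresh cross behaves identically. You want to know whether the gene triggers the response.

Possible cause: Low calcium can completely mask normally induced potentiation, even in muscle knockdowns with healthy baselines.

Action: Rerun both genotypes, with and without toxin, at 1.5 mM calcium using voltage clamp and unchanged magnesium. Compare quantal content (mean evoked divided by mean miniature amplitude) within genotypes. Separately, incubate with toxin at 0.3 mM, then record immediately at 1.5 mM.

Interpretation: Full compensation after switching supports intact induction with calcium-sensitive expression. Persistent failure, while controls compensate, shows a requirement at the tested concentrations without identifying the stage.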